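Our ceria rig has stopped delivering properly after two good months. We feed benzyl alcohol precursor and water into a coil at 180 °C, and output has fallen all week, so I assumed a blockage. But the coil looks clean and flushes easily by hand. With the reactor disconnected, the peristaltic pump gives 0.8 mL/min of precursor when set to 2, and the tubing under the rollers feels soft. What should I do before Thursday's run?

Replace the pump tubing. Low delivery with the reactor disconnected puts the fault on the pump side, and the softness suggests benzyl alcohol has attacked the tube so that it no longer springs back and refills.

Fresh tubing of the same type should get you through Thursday, given that the last lasted two months. Wipe the rollers, reset the clamp, and run it in for about 20 minutes. Then collect precursor for five minutes at the 2 mL/min setting, expecting 10 mL. Check the water feed too, and confirm total flow at working temperature by collecting from the cooled outlet for several minutes.

If delivery is still low with the reactor disconnected, look for a clogged inlet or an air leak on the suction side. If it only drops when connected, check the clamp and look for a restriction at the tee or outlet, once cool and depressurised. If you normally run with an open outlet, keep it that way, since steam from the boiling water probably helps keep your coil clear.

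For the longer term, order PTFE-lined pump tubing rated for your solvent and pressure, or use an HPLC pump if the feed is free of solids. Keep this week's ceria separate, since its feed ratio and residence time were probably off.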